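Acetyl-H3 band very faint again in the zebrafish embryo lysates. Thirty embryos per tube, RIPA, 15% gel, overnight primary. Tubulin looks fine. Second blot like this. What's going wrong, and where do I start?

My best bet is that you're throwing the histones away with the pellet. RIPA without sonication extracts chromatin poorly, while tubulin dissolves readily and looks fine regardless.

Start by probing your blot for total H3. If that is also weak, the problem is extraction or transfer. If you kept a pellet, boil it in SDS sample buffer and run it beside the supernatant, where a much stronger H3 band in the pellet would settle it. Strong total H3 points instead to loss of the mark or the antibody.

For the next prep, dechorionate and deyolk the thirty embryos on ice, then lyse directly in 60 to 90 µl of SDS sample buffer. Heat at 95°C for five minutes, sonicate briefly until no longer stringy, and load about three to five embryos per lane. Embryos before gastrulation have far fewer nuclei, so load more if yours are that young.

Transfer is the next suspect, because H3 runs at only about 17 kDa and can pass through the membrane. Use a 0.2 µm membrane and 20% methanol without SDS, at 100 V for 45 to 60 minutes in a cold tank. Put a second membrane behind the first to catch any overshoot, and check for the histone bands with Ponceau.

The mark can also be lost during handling, since RIPA doesn't reliably stop deacetylases. Add 10 mM sodium butyrate to the deyolking and wash buffers, and work quickly. To check the antibody, include a lane of cultured cells treated with about 0.5 µM trichostatin A for four hours. If that is faint despite good total H3, try more primary in 5% BSA, then a different antibody.

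If the controls work but your samples stay faint, enrich the histones by extracting nuclei in 0.2 M HCl overnight at 4°C. Whichever prep you use, normalise to total H3 rather than tubulin.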